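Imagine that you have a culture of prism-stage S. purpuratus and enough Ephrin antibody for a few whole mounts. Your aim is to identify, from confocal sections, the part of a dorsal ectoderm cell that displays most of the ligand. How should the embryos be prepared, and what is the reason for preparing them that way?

A structure appears in an antibody image only if it survives fixation, retains its antigen and lets the antibody bind. Cell bodies can meet all three conditions while finer parts fail one. It follows that staining in the right tissue cannot prove that the picture of each cell is complete.

Living ectoderm has basal cytonemes, threads 0.1–0.2 µm thick and up to 15 µm long. Following fixation in cytoskeleton-stabilizing PEM, they hold most of the visible dorsal Ephrin. Conventional formaldehyde and methanol stain the tissue without revealing them, although support for this is limited and qualitative.

Which condition fails is unknown. Those fixatives may destroy the threads, or they may remove or conceal the Ephrin on surviving ones. Each possibility leads to the same choice.

So use an established urchin PEM fixative (formaldehyde, PIPES, EGTA and magnesium), for which 20 minutes in a modified version works. Wash with PBS, block, and stain for Ephrin and actin. Locate the basal surface by DIC and image whole threads in profile, with ventral ectoderm as the negative control.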